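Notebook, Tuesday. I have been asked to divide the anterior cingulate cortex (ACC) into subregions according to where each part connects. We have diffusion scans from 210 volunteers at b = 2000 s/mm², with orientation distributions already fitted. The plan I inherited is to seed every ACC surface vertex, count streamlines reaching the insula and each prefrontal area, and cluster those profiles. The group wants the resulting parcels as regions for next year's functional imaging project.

My clusters can only reflect connections that tracking finds. Fibers bound for the insula and ventrolateral prefrontal cortex (vlPFC) must cross the cingulum, forceps minor and anterior thalamic radiation. Those bundles dominate the orientation distributions and sweep streamlines forward or backward, even with probabilistic tracking. I could get beautifully reproducible parcels that ignore the lateral connections.

So I will start with an ordinary run. If lateral routes appear reliably, I can cluster. If they are scarce and the intervening orientations are mostly anterior–posterior, I need to do the following first.

1. On the template, I will take the coronal slice at the cingulate sulcus's anterior tip and draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. A square above it, extended equally forward and backward, gives a cube. I will keep its white matter, excluding poorly aligned edges.
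2. I will align everyone's voxels and orientations, then sample amplitudes along 300 shared directions.
3. For every voxel v and direction d, I will compute the standard deviation across people.
4. Inside each native-space mask, I will set F′(v,d) = F(v,d) / SD(v,d). This is the step that matters, because weak but consistent orientations gain weight. I will also floor tiny deviations and restore each voxel's total amplitude, although those precautions are untested. MRtrix will need spherical harmonics refitted.
5. I will repeat anatomically constrained tracking with identical settings, using probabilistic densities for the profiles and deterministic streamlines to inspect the extreme capsule.

Before clustering, I want to see probability shifted medial–laterally, routes resembling macaque tracing, and gains concentrated in the insula and vlPFC. Equal gains everywhere would suggest I had only flattened the distributions. I will also vary the floor and compare cohort halves.

Support for this correction is limited, with no human ground truth or multi-tissue deconvolution testing, so I will deliver both parcellations.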